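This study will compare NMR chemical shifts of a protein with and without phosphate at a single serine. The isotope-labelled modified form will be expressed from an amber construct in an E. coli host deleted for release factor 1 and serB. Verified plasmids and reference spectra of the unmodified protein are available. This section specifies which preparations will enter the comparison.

We will use batches grown from a 1:100 inoculum in complete labelled medium, induced at OD600 0.6–0.8 and expressed at 37°C, with reductions towards 25°C permitted only for solubility. High-density transfer is excluded because near-cognate suppression in this host can replace up to nine-tenths of the phosphoserine without lowering yield.

Acceptance will depend on the phosphorylated fraction, defined as shifted Phos-tag intensity over shifted plus unshifted intensity, with identity confirmed by mass spectrometry. We anticipate approximately 80–90% at 37°C, but will measure every batch because supporting evidence is limited.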